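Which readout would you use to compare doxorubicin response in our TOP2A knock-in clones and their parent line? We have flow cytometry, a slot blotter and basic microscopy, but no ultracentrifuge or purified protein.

I'd use clonogenic survival as the main comparison, with γH2AX flow cytometry to help explain any difference. Doxorubicin gives weak trapped TOP2 signals and suppresses trapping at higher doses, so a slot blot alone could mislead you.

1. For survival, seed about 500 cells per well in six-well plates and treat the next day with vehicle or 1 to 300 nM doxorubicin for 24 hours. Wash, grow for 10 to 14 days, stain with crystal violet and count colonies of at least 50 cells. Normalise each line to its own vehicle control and compare IC50s across three independent experiments. If your cells form poor colonies, use live cell counts by flow after 72 hours.

2. For damage, treat with 0.1 to 1 µM for two to four hours, then fix and stain for γH2AX and DNA content. Compare within cell cycle phases, since TOP2A peaks in late S and G2. Doxorubicin fluoresces in the PE and PI channels, so use a far-red antibody and DAPI if your lasers allow. An unstained, treated sample also gives you a rough check on drug uptake.

3. If you need to show altered trapping, use the RADAR assay, which needs only a microcentrifuge and your slot blotter. Treat for 30 to 60 minutes, lyse directly in guanidinium reagent, ethanol precipitate and dissolve in 8 mM NaOH. Blot equal DNA amounts, around 0.5 to 1 µg, and probe for TOP2A. Include 50 µM etoposide as the positive control, and skip trypsinisation because the complexes reverse quickly.

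Use two or three independent clones, ideally with an unedited clone from the same procedure, and keep them all subconfluent. Check doubling times and TOP2A protein levels first, because slower growth or lower expression can mimic a resistant mutation. I'd also run camptothecin in the survival assay. A shift with doxorubicin alone supports a TOP2A effect, whereas a shift with both suggests a general difference between clones.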